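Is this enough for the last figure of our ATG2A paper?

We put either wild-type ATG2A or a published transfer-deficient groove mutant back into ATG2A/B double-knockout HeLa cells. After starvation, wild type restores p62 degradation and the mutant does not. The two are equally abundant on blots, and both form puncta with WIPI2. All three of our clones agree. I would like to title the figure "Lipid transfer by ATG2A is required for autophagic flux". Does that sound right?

The usual approach is to confirm expression and localisation, then blame failed rescue on transfer, but those controls miss a loss of tethering. ATG2A can reach a WIPI2-positive membrane without capturing a second one, and extra clones would all share that defect.

Some published transfer mutants reportedly tether poorly. The evidence is brief, unquantified and in vitro, so look for tethering data on your exact mutant. If there are none, purify it alongside wild type and measure capture of fluorescent liposomes by bead-bound membranes. Titrate both proteins, because saturation can conceal weakness, and include a no-protein control. Then measure transfer with the same lipids, vesicle sizes and partners. Transfer measurements alone cannot decide this, since poor tethering also lowers them.

Keep your title if tethering survives and transfer is lost. If tethering is reduced or untested, use "ATG2A groove residues are required for autophagic flux". Explain in the text that this is consistent with a need for transfer, although impaired tethering cannot be excluded.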